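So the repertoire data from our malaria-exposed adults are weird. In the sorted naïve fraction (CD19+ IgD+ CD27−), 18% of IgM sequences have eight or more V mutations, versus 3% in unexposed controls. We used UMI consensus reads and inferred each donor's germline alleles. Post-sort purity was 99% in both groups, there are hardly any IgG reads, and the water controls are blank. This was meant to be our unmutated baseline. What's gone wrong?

Probably nothing went wrong technically. IgD+ CD27− also captures some antigen-experienced cells, particularly unswitched atypical B cells, which expand with malaria exposure and can carry mutated IgM. Your 99% purity only shows that the cells match the gate, and your controls argue against sequencing error, missed alleles and general contamination. The gate is often quite clean, as in your unexposed donors, and how much memory it admits elsewhere is uncertain, so confirm the source in your samples.

The quickest check is to stain remaining PBMCs for CD21, CD11c and FCRL5, and see whether the CD21-low CD11c+ share of that gate tracks each donor's mutated fraction. If it doesn't, two other explanations are worth checking:

- CD27-negative or dim IgM memory cells can retain CD21. Adding CD45RB (clone MEM-55) and a brighter CD27 reagent helps exclude them.
- A few IgM plasmablasts can contribute disproportionately to RNA libraries, because UMIs count molecules. Count each clone once, and if the excess disappears, exclude CD38-high cells next time.

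For a new baseline, sort CD19+ IgD+ CD27− CD21+ CD11c− CD45RB− cells, excluding CD10+ and CD38-high cells, in both groups. Sequence the CD21-low fraction alongside for a few donors to confirm where the mutations sit. Tighter gates lose cells and may not remove the group difference, so pilot the yield and recheck mutations in both groups.

If you can't re-sort, use sequences with zero or one mutation as an approximate baseline for gene usage and CDR3 features, and report the filter. Keep the mutated sequences for separate analysis, as they may be a finding in themselves.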